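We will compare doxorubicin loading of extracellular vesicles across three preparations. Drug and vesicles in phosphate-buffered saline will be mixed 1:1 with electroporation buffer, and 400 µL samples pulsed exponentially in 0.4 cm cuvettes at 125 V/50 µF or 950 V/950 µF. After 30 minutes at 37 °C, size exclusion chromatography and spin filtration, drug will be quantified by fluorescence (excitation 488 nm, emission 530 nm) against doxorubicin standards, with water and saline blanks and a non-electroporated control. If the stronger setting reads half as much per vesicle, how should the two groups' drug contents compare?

Halved fluorescence means halved drug only if the recovered doxorubicin is as bright as the standards. The saline and cuvette both matter here. Saline makes the sample conductive, so it takes most of the capacitor's energy. That energy, ½CV², is about 0.4 J at the mild setting and 430 J at the strong one. In 400 µL, the first gives roughly 0.2 °C of warming, whereas the second is more than enough to cause boiling or arcing. Together with pH extremes and oxidation at the electrodes, this can degrade doxorubicin.

The electrodes, usually aluminium, are also reactive. The strong pulse delivers up to 0.9 coulombs, about 150 times the mild one, and could release roughly millimolar aluminium. Doxorubicin chelates this metal, which shifts its spectrum. Since 530 nm lies on the blue edge of its emission, even a modest shift could change the reading twofold.

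Aluminium precipitates and damaged vesicles can also form particles that survive cleanup, carry drug and distort the vesicle count. The blanks, standards and unpulsed control reproduce none of these effects.

The drug contents therefore cannot be taken as 2:1. The strong setting probably underreports doxorubicin-derived material, some of it no longer intact drug, and the true ratio needs a test. Pulse drug without vesicles at both settings, compare full spectra with unpulsed drug, and carry those samples through cleanup and particle counting. Then measure intact doxorubicin in extracted vesicles by HPLC or LC–MS, and reduce the pulse energy if it proves destructive.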